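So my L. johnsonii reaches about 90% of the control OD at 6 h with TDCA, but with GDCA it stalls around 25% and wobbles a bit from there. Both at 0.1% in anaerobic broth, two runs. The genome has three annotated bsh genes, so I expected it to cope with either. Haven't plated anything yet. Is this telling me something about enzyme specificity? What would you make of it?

Possibly, but my best bet is that GDCA is simply more toxic. Glycine conjugates have a much higher pKa than taurine conjugates, so as the culture acidifies, more GDCA becomes protonated, enters the cells and acidifies the cytoplasm. TDCA stays ionised. You could get this pattern with enzymes that handle both perfectly well.

The next possibility is that BSH activity is doing the damage. Many lactobacillus enzymes prefer glycine conjugates, and the deoxycholic acid they release is itself toxic. Poor GDCA hydrolysis is also possible, since three annotated genes tell you little about expression or substrate range. The wobble may well be precipitate, as both GDCA and deoxycholic acid come out of solution in acidified broth, so I wouldn't trust those ODs yet. If your broth is Gifu anaerobic medium (GAM), 0.1% GDCA can also gradually gel it, making samples unreliable for both OD and counts. Other broths may not do this, so tilt and pipette the cultures and blanks hourly. If they thicken, discard those readings and retry with both salts at 0.05%, checking that they stay liquid.

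For the next run, compare your usual broth with broth buffered with 100 mM MES at pH 6.5, each with no salt, TDCA and GDCA. Record pH and plate counts at 0, 3 and 6 h to separate stalling from killing. Include uninoculated bile blanks, with one set acidified to the cultures' final pH, and check the cultures for crystals or clumps under the microscope. If buffering largely restores growth, the gap is mainly pH-dependent toxicity.

To test specificity directly, incubate washed cells or lysate with each salt at about 5 mM, pH 6 and 37 °C for 30 minutes, then measure released glycine or taurine with ninhydrin, alongside a no-substrate blank. Rapid GDCA hydrolysis would rule out an inability to cleave it. MRS agar with each salt gives an easier first look through precipitation halos after 48 to 72 h anaerobically, though GDCA can form halos from acid alone and poor growth can give a false negative. If the results are ambiguous, HPLC or LC-MS of the supernatants will show what was converted. Assigning that activity to a particular gene would take knockouts or individual expression.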